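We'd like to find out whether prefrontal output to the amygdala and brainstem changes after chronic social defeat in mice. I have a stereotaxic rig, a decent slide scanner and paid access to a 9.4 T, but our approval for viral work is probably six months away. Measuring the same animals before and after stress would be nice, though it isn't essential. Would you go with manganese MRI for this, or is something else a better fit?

I'd use a conventional retrograde tracer with Fos staining. It needs no virus, suits your slide scanner, and shows which projection neurons change their activity. Manganese mixes uptake, activity and transport into one signal, so a difference is hard to interpret.

1. Inject 100 to 200 nL of 0.5% fluorescent cholera toxin B into the basolateral amygdala, and a second color into your brainstem target, such as the periaqueductal gray. Do this about a week before defeat, piloting label survival first.

2. Run the usual ten days of defeat alongside handled controls. Start with about 10 controls and 20 defeated mice, allowing for missed injections and the split into susceptible and resilient animals.

3. Perfuse 90 minutes after the social interaction test, verify the injection sites, and count, blind, the fraction of traced prelimbic and infralimbic neurons expressing Fos.

If you mean structural change, inject anterograde BDA into prefrontal cortex and measure bouton density in the targets. Manganese wins if a brain-wide survey in the same animals becomes the priority, but it needs two injections weeks apart, and the first may damage the cortex you're studying. Synaptic strength is best tested with optogenetics and slice recording, so submit the viral application now.

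Check that your animal protocol covers the tracers, and use Alexa 555 and 647 conjugates to avoid the worst autofluorescence.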